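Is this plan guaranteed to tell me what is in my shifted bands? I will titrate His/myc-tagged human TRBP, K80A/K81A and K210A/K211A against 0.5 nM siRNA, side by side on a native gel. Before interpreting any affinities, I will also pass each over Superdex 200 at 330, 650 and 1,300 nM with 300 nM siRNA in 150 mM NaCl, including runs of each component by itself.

It will distinguish a growing complex from a steady one, but it won't guarantee a protein count for a gel band. Your column samples contain 600 times as much RNA as your gel reactions, which may favor different species.

The contrast you need is clear, though. Either pair of substitutions replaces TRBP's two binding steps with one weaker step, and at 1,300 nM the resulting band trails wild type. On the column, these mutant complexes are much bigger than 1:1 and keep enlarging with added protein. Wild type elutes in the same place at 650 and 1,300 nM. That concentration series is the most valuable part of your design, since a single clean band reveals none of this growth.

Go ahead as planned. Apply RT ln[Kd(mutant)/Kd(wild type)] only where the steps being compared have matching stoichiometry. Wherever a mutant is oversized or growing, state its apparent Kd and its size, each with the conditions of measurement, and do not credit the affinity loss to the disabled domain's share of binding.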